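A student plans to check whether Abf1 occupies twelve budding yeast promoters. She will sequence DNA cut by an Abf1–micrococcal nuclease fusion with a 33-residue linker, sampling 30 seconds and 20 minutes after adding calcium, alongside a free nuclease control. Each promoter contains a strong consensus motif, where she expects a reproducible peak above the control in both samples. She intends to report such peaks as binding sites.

**When would a peak need independent confirmation?**

It would if it appeared only after long digestion and had a poor motif. Such peaks may represent transient binding or nonspecific cuts in nearby open chromatin, even after control subtraction.

**Would her peaks fall into that group?**

They would not. They would be present at 30 seconds and sit on strong motifs, and persisting to 20 minutes does not count against them.

**What should she conclude if they appear as expected?**

She should report them as Abf1 binding sites, just as she intended.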